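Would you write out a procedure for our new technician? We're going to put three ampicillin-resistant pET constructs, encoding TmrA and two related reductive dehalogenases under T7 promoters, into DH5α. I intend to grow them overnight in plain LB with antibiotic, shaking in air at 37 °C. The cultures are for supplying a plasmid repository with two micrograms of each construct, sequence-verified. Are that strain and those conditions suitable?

Yes, go ahead as planned. Host choice, B12 uptake and oxygen exclusion become important when you want active dehalogenase from the cells, and that is when you would start with a trc construct and an uptake helper in DH5α. Your cultures are supplying DNA, for which DH5α in ordinary LB is well suited.

1. Thaw three 50 µL aliquots of chemically competent DH5α on ice. Add 1–10 ng of one construct to each, and leave them on ice for 30 minutes.
2. Heat-shock at 42 °C for the time the supplier specifies, usually 30–45 seconds, and return the tubes to ice for two minutes.
3. Add 450 µL of SOC medium and shake at 37 °C for an hour.
4. Spread 50–100 µL on LB agar containing 100 µg/mL ampicillin, and incubate overnight at 37 °C.
5. Pick two well-separated colonies per construct into separate 10 mL portions of LB with the same antibiotic. Shake in air at 37 °C for about 16 hours.
6. Mix 500 µL of each culture with 500 µL of sterile 50% glycerol, and store these stocks at −80 °C.
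7. Pellet the remaining cells and isolate the plasmids with a miniprep kit. Follow its low-copy instructions, since pET vectors give modest yields.
8. Measure the DNA concentration and multiply it by the eluate volume. If that doesn't cover both sequencing and the deposit, prepare more from the same clone.
9. Submit each preparation for whole-plasmid sequencing. Align the result with the intended map, and choose one matching clone per construct.
10. Put two micrograms of each chosen plasmid into a labelled tube at the concentration the repository requests. Send the tubes with their maps, sequence files and antibiotic details.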